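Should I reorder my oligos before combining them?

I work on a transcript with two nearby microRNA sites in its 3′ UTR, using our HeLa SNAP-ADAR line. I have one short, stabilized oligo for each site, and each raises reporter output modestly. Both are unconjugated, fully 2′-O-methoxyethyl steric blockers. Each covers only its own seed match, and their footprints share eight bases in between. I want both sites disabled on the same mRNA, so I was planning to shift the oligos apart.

Best answer: Go ahead and redesign them so that their footprints no longer overlap, or use one blocker that covers both seed matches.

Overlap can be harmless with short SNAP-ADAR editing guides. Those appear to leave after changing a base, and the change persists, so mixing the existing guides is the sensible first attempt. Your oligos are steric blockers and do not recruit the editor in your cells. They protect a site only while they occupy it. Since the eight shared bases can pair with just one oligo at a time, expect the two to hinder each other on a given transcript.

1. Move each footprint outward until no bases are shared, preferably leaving a small gap. Keep each seed match fully covered. If the spacing allows it, also order a single oligo spanning both.
2. Screen the candidates for hairpins, pairing with each other and close matches to other transcripts.
3. Titrate each new oligo alone, since moving it can alter affinity and access to the RNA.
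4. Transfect the new pair at their working doses. Compare it with each member alone, using a nontargeting oligo of the same chemistry to equalize the total amount. Include wells with only the nontargeting oligo.
5. Divide reporter output by that of an internal control reporter, then express it relative to the nontargeting wells. Check cell viability too.
6. Run a reporter with both seed matches mutated. It shows roughly what full relief from repression looks like, and it should not respond to your blockers.

Delivering the old pair on different days would not solve the problem. If the second oligo displaced the first, the first site would simply become available to its microRNA again. You need simultaneous coverage, and your planned redesign allows it.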